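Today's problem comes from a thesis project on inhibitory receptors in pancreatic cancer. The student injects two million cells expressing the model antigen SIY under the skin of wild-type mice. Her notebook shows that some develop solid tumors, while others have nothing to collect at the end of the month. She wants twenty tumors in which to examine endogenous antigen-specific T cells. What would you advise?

Most people would raise the cell dose. But that leaves the early CD8 response intact, and it can still stall or clear the grafts.

Have her remove that response temporarily. Along with 2.5–5 million cells, each animal gets 200 µg of CD8-depleting antibody into the peritoneum. That is 4 mg for twenty mice, plus excess, and there is no second dose. Tumors can then take throughout the cohort.

You may object that she will miss priming and harvest a few bystanders. Yet the antibody fades while the tumor keeps making antigen. That is probably why, about three weeks on, CD8 cells have returned, fill the tumor and carry markers such as PD-1 and TIGIT. She should verify their disappearance and return in blood and, since the evidence is narrow, run an isotype-controlled pilot.

Now, what if she adds immunotherapy? A brief block at implantation can cost her later cures with radiation and anti-CTLA4. We don't know whether that holds when both begin three weeks after anti-CD8. She therefore needs undepleted mice on the same therapy, with CD103 staining of tumor-specific cells in both arms.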